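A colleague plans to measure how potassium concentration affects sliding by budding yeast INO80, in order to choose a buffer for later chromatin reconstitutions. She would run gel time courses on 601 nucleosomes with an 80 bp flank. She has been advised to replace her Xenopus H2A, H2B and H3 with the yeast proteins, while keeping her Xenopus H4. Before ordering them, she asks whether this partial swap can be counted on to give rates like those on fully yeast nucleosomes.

Yes, she can rely on it as her substrate. Yeast H2A, H2B and H3 with Xenopus H4 bring sliding rates within twofold of fully yeast nucleosomes. Compared with her all-Xenopus material, she should expect roughly fiftyfold faster sliding at 10°C under ordinary assay conditions, and faster sliding at 30°C as well. Staying with frog histones would mean choosing a buffer from rates far below the enzyme's natural pace.

She should make the whole recommended swap. Yeast H2A–H2B and yeast H3 each provide about sevenfold, and only together do they give the full increase.

The part of her routine that needs revising is the timing. At 30°C these nucleosomes are almost completely moved within seconds, so several buffers could look equally good simply because every reaction had finished. She should use 40 nM enzyme and 10 nM nucleosomes, and either work at 10°C or reduce ATP from 1 mM to 80 µM. Everything except potassium should stay fixed, with a no-ATP control for each buffer.

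She should order the three yeast histones and run the entire series on one batch of the mixed octamer.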